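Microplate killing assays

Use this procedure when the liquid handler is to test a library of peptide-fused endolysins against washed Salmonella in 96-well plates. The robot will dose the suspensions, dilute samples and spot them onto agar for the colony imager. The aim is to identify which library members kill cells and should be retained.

Most people would first fill every well with pH 7.4 Tris. That buffer hides one fusion's activity against one *Salmonella* strain, so check for the same in your library.

1. Give each candidate 20 mM Tris-HCl and HEPES wells at pH 7.4 and 8.0, since either change can reveal killing.
2. Dose equally and pair every condition with enzyme-free wells, to expose deaths from buffer alone.
3. Spot after 0, 3, 6 and 12 hours at 37°C, as killing can be slow.
4. Retain anything that reproducibly kills in any condition with healthy controls.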